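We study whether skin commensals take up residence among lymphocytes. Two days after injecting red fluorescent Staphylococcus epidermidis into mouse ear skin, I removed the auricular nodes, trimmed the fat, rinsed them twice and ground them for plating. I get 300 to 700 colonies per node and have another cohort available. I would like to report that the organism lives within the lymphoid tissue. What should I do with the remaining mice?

Use them to find out where the staphylococci sit. Even a trimmed, rinsed node retains its capsule and lymphatic stumps, and organisms caught there can produce several hundred colonies. How much they contribute for your species has to be measured.

Plate nodes from half the cohort. From the rest, take untrimmed nodes through 4% paraformaldehyde and then 30% sucrose, each for 24 hours at 4°C. Freeze them and collect 10 µm lengthwise sections at several depths. With 500 bacteria, imaging a tenth of a node should reveal about 50.

Label B cells with B220 and T cells with CD3, avoiding your red channel, and add DAPI. Scan every section edge to edge at roughly 40×. Score each intact coccus as adjacent tissue, capsule or subcapsular sinus, B zone or T zone, and report each animal's counts and its share in the last two.

Growth on plates together with cocci in those zones supports live entry on day 2. Cocci confined to the rim show only drainage. A claim of residence also needs later harvests.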